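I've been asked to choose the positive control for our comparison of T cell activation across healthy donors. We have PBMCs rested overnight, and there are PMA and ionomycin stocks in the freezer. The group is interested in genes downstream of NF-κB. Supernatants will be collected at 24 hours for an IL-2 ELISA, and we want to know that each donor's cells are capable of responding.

What a T cell needs from a stimulus depends on which step is measured. For IκBα loss and p65 phosphorylation at 30 minutes, 50 nM PMA is enough to shift essentially all T cells, along with B cells. In that assay, I would be wrong to predict a partial response for lack of ionomycin.

Our measurement, though, is IL-2 secreted over a day. Its transcription needs calcium-dependent NFAT as well as NF-κB and AP-1, so the familiar requirement for both reagents applies.

I'll use the standard combination, starting with 50 nM PMA and 1 µM ionomycin. Each donor gets stimulated and solvent-matched wells with equal cell numbers. I'll leave out secretion inhibitors, incubate at 37°C for 24 hours, spin down the cells and assay several dilutions of supernatant against the standard curve. A clear rise over that donor's vehicle wells will show that the cells can make IL-2. If it is missing, I'll check viability and both stocks.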